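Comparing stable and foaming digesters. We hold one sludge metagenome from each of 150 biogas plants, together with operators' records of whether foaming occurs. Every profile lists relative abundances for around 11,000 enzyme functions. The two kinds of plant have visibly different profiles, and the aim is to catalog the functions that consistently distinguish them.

The telling detail is that the groups differ visibly across thousands of overlapping measurements. Many small subsets will classify well, so accuracy cannot certify the catalog.

1. Prepare ten train/test divisions to expose selections that depend on particular plants.
2. Within each, average normalized Gini importance from 20 random forests with separate seeds and validation sets. Stability is the priority: SHAP may score equally well yet leave no function shared by every division.
3. Rank the averages downward and cut at the deepest point below the straight line from first to last. This lets the data set the size.
4. Rebuild on retained functions for five rounds or fewer, archiving each intersection and median AUC, since you may need to backtrack.
5. If the top-scoring round is sparse, consult earlier ones. Later pruning may have discarded useful but redundant functions.
6. Try SHAP on those exact divisions and compare how often functions are chosen, as Gini's advantage has not appeared in every lab.
7. Check that test AUC holds up, then verify at new plants, because selection flatters internal scores. Reassess before adding categorical plant records, since Gini favors many-valued variables.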